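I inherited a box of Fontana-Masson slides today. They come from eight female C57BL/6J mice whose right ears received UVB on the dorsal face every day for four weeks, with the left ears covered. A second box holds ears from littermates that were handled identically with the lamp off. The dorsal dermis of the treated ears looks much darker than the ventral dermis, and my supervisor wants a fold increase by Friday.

What belongs in my denominator? The ventral dermis is tempting, but under this treatment it can lose melanin while the dorsal dermis gains, leaving the total about normal. Some of the contrast I see could be ventral fading. With equal baselines and a fixed total, a threefold contrast would mean only a 50% gain.

So I need that second box. The covered left ears are only a backup, since systemic effects could reach them.

I'll confirm that both boxes were stained together, apply one threshold, and trace each dermis separately from its epidermis. I'll record melanin area per millimeter of ear so that the faces can be added, then average by mouse. My table will give three treated-to-littermate ratios with confidence intervals: dorsal over dorsal, ventral over ventral, and sum over sum. The first is Friday's number, and only the third can establish a net dermal gain.

The ventral loss is known from just one laboratory, so I'll let the second ratio tell me whether it happened here.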